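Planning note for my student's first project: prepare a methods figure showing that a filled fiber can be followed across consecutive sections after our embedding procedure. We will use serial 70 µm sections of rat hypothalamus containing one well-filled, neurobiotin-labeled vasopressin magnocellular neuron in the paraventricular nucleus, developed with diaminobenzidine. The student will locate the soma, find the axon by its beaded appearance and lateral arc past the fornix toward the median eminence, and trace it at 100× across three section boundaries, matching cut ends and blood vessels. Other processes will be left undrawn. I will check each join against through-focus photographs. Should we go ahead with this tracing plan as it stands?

What my student will actually see is a line of brown reaction product that ends at one section face and resumes at the next. I need to consider what else could look like that. Endogenous peroxidase can stain red cells, but vessels differ from a fine filled fiber at 100×. Tracer in neighboring neurons could supply competing fibers, but this material contains one well-filled cell, and the tracing starts from its soma.

The cell's own dendrites are a better mimic. Magnocellular dendrites can be beaded, and the axon often arises from one, so beading alone would not establish identity. The lateral arc past the fornix toward the median eminence is much stronger evidence. More to the point, my figure claims only that a filled fiber can be followed after embedding. Even a dendrite, correctly followed across three boundaries, would demonstrate that, and leaving the other processes undrawn takes nothing from the claim.

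The error that would matter is a false join, in which the student jumps between two different processes. For that to pass, the wrong process would have to end at the facing surface, in the same position relative to the blood vessels, with a compatible direction and caliber. With only one labeled neuron, that coincidence is unlikely. My through-focus photographs will also show whether each end really reaches the cut surface or merely overlaps another profile in projection.

I also have to consider a gap where the fiber is actually continuous. Poor reagent penetration could leave the middle of a 70 µm section pale, and embedding could distort or damage its faces. Local vessel landmarks accommodate modest distortion, while serious loss would show up as a trace that cannot be completed. That would be a visible failure of the procedure under test, so it would not produce a falsely successful figure.

I see little risk of a misleading result beyond what the planned checks already cover, and we will go ahead with the tracing as it stands.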